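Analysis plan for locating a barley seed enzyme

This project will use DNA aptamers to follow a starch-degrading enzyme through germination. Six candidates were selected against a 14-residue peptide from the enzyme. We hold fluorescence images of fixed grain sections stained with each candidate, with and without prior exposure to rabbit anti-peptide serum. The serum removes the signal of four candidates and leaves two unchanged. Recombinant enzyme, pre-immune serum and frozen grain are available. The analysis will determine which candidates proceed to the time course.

No candidate will be excluded on serum blocking alone. Fourteen residues can accommodate two linear epitopes, and the antibody response may favour one, whereas aptamers are selected regardless of immunogenicity. Persistent fluorescence is thus compatible with both an uncovered site and a different molecule. We will not raise the serum dose to resolve this, since that cannot introduce a missing specificity.

The primary measurement will be binding to antibody-captured peptide. Protein A beads will be coated with the blocking serum, washed and divided. One portion will receive 3 µM peptide for one hour, and the other will receive none. After three washes to remove free peptide, each portion will be incubated with individual aptamers at 1 µM for one hour. A serum-blocked candidate will serve as the negative control, and pre-immune beads will control for peptide adsorption. Following three further washes, DNA will be eluted in 0.15 M NaOH, neutralised with equimolar HCl and quantified in replicate by real-time PCR against standards.

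For each candidate we will calculate E = copies with peptide / copies without peptide. An E clearly above background, with the blocked control near background, will support simultaneous binding. Published support is too slight to justify a fixed threshold, so we will judge E against our own controls and replicate spread.

Specificity in grain will be assessed separately. Each aptamer, at 250 nM, will be pre-incubated with a 50-fold molar excess of recombinant enzyme, which will remain present during staining. We will require its signal to decline while that of an aptamer against an unrelated grain protein persists. We will also require an antibody blot to detect the enzyme in aptamer pull-downs from grain homogenate.

Candidates meeting all three criteria will proceed. Those failing despite valid controls will be classed as probably off-target, and incomplete or conflicting cases as unresolved. We will not claim to have mapped epitopes or excluded other targets. A knockout line, if obtainable, will provide a stronger test.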